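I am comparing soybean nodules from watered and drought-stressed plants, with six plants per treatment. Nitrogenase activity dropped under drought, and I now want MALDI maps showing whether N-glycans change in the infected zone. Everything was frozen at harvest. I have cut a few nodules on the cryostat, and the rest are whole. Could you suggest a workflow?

Most people would spray enzyme on the cryosections already in hand. Expect few or no glycans from those, probably because glycoproteins are lost during washing or become inaccessible on dehydration. Fixed, paraffin-embedded nodules can give a couple of dozen compositions, so start again with your whole ones.

Give them 24 hours in 10% formalin and 30 minutes in cold running water. Take them through graded ethanol and xylene into paraffin. Place 7 µm sections from both treatments on one indium tin oxide slide, heat at 60°C for an hour, dewax and rehydrate.

After 30 minutes of steaming in citraconic buffer near pH 3, go straight to the desiccator. Leave out the water exchange found in PNGase F protocols, since PNGase H+ prefers about pH 2.6. Spray it at roughly 100 U/mL, keep the slide humid at 37°C for two hours, coat with CHCA and acquire in positive mode.

This advice rests on little evidence, and not every lab finds the same. Run one watered control first. If it is nearly blank, examine fixation, retrieval and acidity.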